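Antithrombin staining is meant to tell whether cells still carry a particular sulfate on their surface sugars after an enzyme is deleted. From my reading, it recognises only some arrangements of that sulfate. Staining can disappear with most still present, so a process that carries on is wrongly declared independent of it. A negative extends only as far as the reporter's range.

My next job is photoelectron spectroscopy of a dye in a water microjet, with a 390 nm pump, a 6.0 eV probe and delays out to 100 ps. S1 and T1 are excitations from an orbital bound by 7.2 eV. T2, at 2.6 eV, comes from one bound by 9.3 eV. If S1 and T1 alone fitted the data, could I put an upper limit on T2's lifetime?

That would be treating my probe as others treat antithrombin, with T2 as the arrangement it doesn't bind. Ejecting the excited electron normally leaves the original hole, so T2 requires roughly 6.7 eV. I'm 0.7 short. I suspect it would be missing however long it lived, and any limit I quoted could be much too small.

I could report only that two states were detected, with a slow, unseen T2 still possible. To go further I'll calculate the matching cation for every state, taking special care over T2, which doesn't share S1's configuration. Then I'll measure transient absorption in the same solution at 390 nm, at the magic angle, with solvent subtraction and chirp correction. If an extra step appears, I'll try a second solvent to help distinguish it from vibrational cooling.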